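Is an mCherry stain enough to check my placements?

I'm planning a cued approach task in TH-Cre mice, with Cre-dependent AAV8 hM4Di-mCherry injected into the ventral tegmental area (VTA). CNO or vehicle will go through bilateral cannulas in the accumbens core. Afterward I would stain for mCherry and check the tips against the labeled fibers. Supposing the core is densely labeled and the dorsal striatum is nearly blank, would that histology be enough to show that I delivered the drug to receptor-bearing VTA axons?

Yes, that is the right stain for this job.

A nearly blank dorsal striatum causes trouble when CNO is given systemically and the blank area is assumed to be unaffected. In these mice, hM4Di-mCherry can reveal less of the striatal projection than free mCherry, and a drug that reaches the midbrain cell bodies could reduce output along poorly stained axons as well.

Your CNO goes through cannulas into the core. What you need from histology is evidence of receptor at the delivery site, and dense fusion label supplies that directly. Additional unseen axons in dorsal striatum would not change the answer. An unfused reporter would show you axons without telling you whether they carry receptor.

So follow the ordinary procedure.

1. Write down your placement criteria before looking at the behavior. Require labeled cell bodies in the VTA and an injector tip within labeled core on each side.
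2. After the last session, perfuse the mice and cut coronal sections through the accumbens and midbrain, saving every section around the cannula tracks.
3. Stain with an antibody against mCherry. Add a TH stain to the midbrain sections so that you can outline the VTA and identify the expressing cells.
4. Confirm the virus injection site from those cell bodies.
5. Find the deepest point of each injector track, remembering that the injector may project beyond its guide. Mark it on the matching atlas plate and photograph the fibers around it.
6. Have someone who hasn't seen the task scores apply the criteria.

Exclude mice with a missed injection or a tip outside the labeled core. Analyze the rest as planned, and report that CNO was infused among VTA axons carrying detectable hM4Di.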